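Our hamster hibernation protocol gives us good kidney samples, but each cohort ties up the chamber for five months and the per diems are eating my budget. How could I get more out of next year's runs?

If these are freely fed Syrians, the biggest gain is probably rationing, since food shortage triggers hibernation and can cut the wait from three months to one. Give three full weeks at 5 °C with eight hours of light, aiming for 115 to 135 g body weight, as heavy or poorly acclimated animals may not keep cycling. Then clear hoards and feed 10 g, 5 g the next day and 3 g daily thereafter, with water throughout. Failed arousals can kill, so you need specific approval, daily breathing checks and limits on weight loss and bout length.

Also:

1. If underfeeding would confound your readout, instead give eight to ten weeks of short days outside the chamber. Overlapping cohorts could give three or four runs a year, though without saving cage days.
2. Set a cutoff for non-hibernators, when about 90% of hibernators on that schedule have started. Take the remainder as cold-exposed controls.
3. Sample each animal as soon as it qualifies, say after three full bouts, and refill its place. Use motion sensors, and keep entries brief to avoid arousals.
4. Divide kidneys between fixation, freezing and fresh assays, and bank plasma and other organs. Another lab may share costs for tissue.
5. Ask for a reduced hibernation per diem or a flat chamber rate. One full run with shared controls may cost less than several small ones.

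The timing and best food aren't firmly established, so pilot half a cohort on one food, comparing weight loss, successful arousals and your main kidney readout before pooling with older samples.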